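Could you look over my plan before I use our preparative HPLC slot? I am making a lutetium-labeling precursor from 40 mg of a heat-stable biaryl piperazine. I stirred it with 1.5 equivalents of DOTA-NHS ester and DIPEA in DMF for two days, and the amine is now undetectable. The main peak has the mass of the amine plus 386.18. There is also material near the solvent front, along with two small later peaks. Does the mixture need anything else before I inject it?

You can go straight to your normal purification. An extra step is needed when a coupling with unprotected DOTA-p-nitrophenyl ester leaves conjugate bearing additional nitrophenyl groups. Those species elute late, differ by 121.02 mass units, and turn into product during about 3 hours at 70 °C. You used the NHS ester, so your flask contains no source of those groups and that treatment has nothing to recover.

1. Read the masses of the two small peaks, and treat them as ordinary impurities to separate. The early material is probably N-hydroxysuccinimide and hydrolyzed DOTA.
2. Remove the DMF under reduced pressure, dissolve the residue in water with as little acetonitrile as it needs, and filter it.
3. Run a C18 water/acetonitrile gradient with 0.1% TFA, keeping it shallow around the main peak.
4. Check the fractions by LC-MS, looking also for metal complexes, since an occupied chelator cannot take up your lutetium.
5. Combine the metal-free fractions that are at least 95% pure, freeze-dry them, and store the solid cold.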